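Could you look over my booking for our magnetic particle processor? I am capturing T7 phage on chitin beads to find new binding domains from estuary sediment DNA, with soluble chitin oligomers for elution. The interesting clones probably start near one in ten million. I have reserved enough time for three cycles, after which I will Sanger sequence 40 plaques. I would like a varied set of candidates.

Extend the booking to eight cycles. Carbohydrate binding is often weak, and phage carrying inserts may grow more slowly, so the net gain can be just 10- to 15-fold per cycle. Three cycles would then bring your clone to one in 3,000–10,000, giving 40 plaques roughly a 1% chance at best of including it.

That gain is a provisional figure for coated wells, and beads may differ, so proceed as follows.

1. Mix a known chitin binder into insertless phage at several ratios, down to 10⁻⁷. Run your bead program repeatedly, measuring its fraction f by plaque PCR.
2. Take E as the average fold increase in its odds, f/(1−f), per cycle, including amplification.
3. Calculate cycles as log(0.11/10⁻⁷)/log(E). Reaching 10% takes about six if E is 10, but only about three if it is 100. Shorten the booking only if your measurement supports it.
4. Save every output, sequence inserts whose sizes recur, and test the purified proteins.

Expect a narrow final set. Stopping early retains more variety, but you would need deep sequencing to see the rare binders.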